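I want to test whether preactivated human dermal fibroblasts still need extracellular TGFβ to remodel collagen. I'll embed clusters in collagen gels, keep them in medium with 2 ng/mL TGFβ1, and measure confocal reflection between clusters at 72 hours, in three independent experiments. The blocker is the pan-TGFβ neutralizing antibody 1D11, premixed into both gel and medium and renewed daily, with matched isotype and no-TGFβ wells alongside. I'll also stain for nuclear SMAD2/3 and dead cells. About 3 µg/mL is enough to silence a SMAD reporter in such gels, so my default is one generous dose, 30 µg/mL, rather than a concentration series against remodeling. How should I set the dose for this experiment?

Your dose has to be high enough that continued remodeling could not simply reflect TGFβ escaping the antibody. The added TGFβ1, at 2 ng/mL, is about 80 pM, while 30 µg/mL IgG is about 200 nM. That is a roughly 2,500-fold molar excess, and ten times what silences a reporter in such gels. The fibroblasts may contribute their own TGFβ, but 1D11 covers all three isoforms, and even ten times more active ligand would occupy very little of it.

Could the ligand reach the cells before the antibody does? Premixing into both gel and medium removes that head start. Collagen pores are much larger than an IgG, and daily renewal at this excess makes depletion over 72 hours implausible.

Some TGFβ will also be stored in latent form in the matrix, and contractile cells can activate it right beside their receptors. Inside a cluster, that pool could be harder to intercept than the ligand in a reporter assay. This favors your generous dose, and your nuclear SMAD2/3 stain checks for escape in the very cells doing the remodeling. The no-TGFβ wells help too, since they lack the added ligand while leaving the cells' own supply intact.

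The opposite risk is that so much antibody lowers the reflection signal for an unrelated reason. Added protein or its buffer might alter fibril assembly, but the matched isotype shares those effects. Loss of viable cells would reduce pulling, but you are staining for that. Reflection also depends on fiber orientation, though that is part of the remodeling you want to detect and the same optics apply to every arm.

A concentration series would tell you how much antibody gives half-maximal inhibition. Your question is whether remodeling survives a full block, and partly blocking doses would add little to that answer. Reduced remodeling relative to isotype, with viable cells and suppressed nuclear SMAD2/3, would support a continuing need for extracellular TGFβ. Preserved remodeling with SMAD2/3 suppressed would support independence over these 72 hours, whereas preserved remodeling with persistent nuclear staining would be inconclusive.

Use the single dose of 30 µg/mL in both gel and medium, renewed daily, and run the three experiments as planned.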